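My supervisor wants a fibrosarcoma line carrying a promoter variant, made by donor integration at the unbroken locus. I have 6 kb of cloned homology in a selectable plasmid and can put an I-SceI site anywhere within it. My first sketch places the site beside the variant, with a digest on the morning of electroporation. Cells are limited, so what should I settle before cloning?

Both parts of my sketch need changing. Above all, I should keep the plasmid circular and co-deliver messenger RNA for nuclear-localized I-SceI, using a few micrograms. Cleavage after entry may give about threefold more resistant colonies per surviving cell and a better chance of targeting.

I'll also put the site roughly 1 kb from the variant, leaving homology on both sides, because an adjacent variant would often be lost. My locus may behave differently, as the evidence is limited. I'll run a DNA-matched pilot against digested donor and sequence whatever targets.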